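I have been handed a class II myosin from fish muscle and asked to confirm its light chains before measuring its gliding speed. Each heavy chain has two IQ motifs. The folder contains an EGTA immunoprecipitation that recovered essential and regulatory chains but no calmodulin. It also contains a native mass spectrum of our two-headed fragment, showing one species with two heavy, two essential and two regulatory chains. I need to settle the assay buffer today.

What remains on washed beads is whatever dissociates slowly, so a list of recovered chains can be shorter than the list a motor needs. That matters when some IQ sites are unaccounted for. Calmodulin may have occupied them and washed away, even in EGTA, and flooding the assay with the surviving chain may then hinder the motor. With such a gap, I would want a calcium pulldown alongside and titrations of each chain.

Do I have a gap? Two heavy chains with two motifs apiece make four sites. The spectrum puts four light chains on the very material I will assay, and they are the same two kinds that the immunoprecipitation found. This is also the usual arrangement for class II myosins. There is no empty position for lost calmodulin to explain.

I will record one essential and one regulatory chain per head and use our ordinary motility buffer without added calmodulin. Then I will track filaments in replicate chambers and report their speeds and the proportion that move.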